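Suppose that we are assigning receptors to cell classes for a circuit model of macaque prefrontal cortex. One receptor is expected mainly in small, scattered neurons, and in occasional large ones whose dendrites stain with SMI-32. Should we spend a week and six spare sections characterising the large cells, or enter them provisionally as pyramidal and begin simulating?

The second course gives an unusual minority the identity of a marker's majority. Yet unrelated cells can share a marker, and their properties then get credited to the wrong type. At zebrafish tail wounds, a macrophage reporter also lights some neutrophils, so blocking neutrophils can seem to hinder macrophages.

SMI-32 likewise stains some large multipolar neurons, probably interneurons. They could supply all our overlap, and the model would acquire a nonexistent direct action on excitatory cells.

Spend the week, since even a provisional pyramidal entry is unjustified. Follow the dendrites through confocal stacks, looking for a pyramidal soma with one dominant dendrite aimed at the pia. Pair the unchanged receptor stain with neurogranin, an independent principal-cell marker, on the spare sections. Enter pyramidal expression only if both support it.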